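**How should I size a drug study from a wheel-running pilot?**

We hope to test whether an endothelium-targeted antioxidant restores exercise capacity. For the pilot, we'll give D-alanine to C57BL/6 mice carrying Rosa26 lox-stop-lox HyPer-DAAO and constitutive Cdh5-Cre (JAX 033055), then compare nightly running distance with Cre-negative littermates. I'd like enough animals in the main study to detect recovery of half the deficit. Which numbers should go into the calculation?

Running data from this cross reflect oxidant production in sensory neurons as well as vessels. Nearly all lumbar dorsal root ganglion (DRG) and nodose neurons express the enzyme, and activation makes the mice ataxic. You could end up powering the study on a deficit that an endothelial drug cannot reverse.

Run the pilot with the same allele under Tie2-Cre (JAX 008863) too. That cross has no detectable DRG neuron expression and doesn't develop the ataxia. Give identical treatment and confirm vascular enzyme activity with each driver. Because exercise depends on the heart and lungs, which have vagal afferents, stain nodose ganglia for the transgene, NeuN and an endothelial marker. Whether Tie2-Cre spares those neurons remains open.

If they are spared, a shared deficit supports an endothelial source, though both drivers can reach blood cells. For 80% power at a two-sided 5% level, use roughly n = 16 × (SD/Δ)² per group. Take SD from the Tie2-Cre mice and set Δ to half their deficit. If those mice run normally, choose another endpoint before testing the drug.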